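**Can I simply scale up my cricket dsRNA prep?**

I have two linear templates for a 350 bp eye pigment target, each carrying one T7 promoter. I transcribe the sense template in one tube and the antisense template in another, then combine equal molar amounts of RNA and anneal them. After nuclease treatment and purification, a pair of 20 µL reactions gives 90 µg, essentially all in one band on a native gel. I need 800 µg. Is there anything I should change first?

**Best answer**

You can scale up what you have. A template redesign is worth considering when two T7 promoters point toward each other across the same target in an in vitro reaction. That arrangement loses severalfold in yield, probably because oncoming polymerases interfere, and it is improved by pointing the promoters outward into separate target copies.

Your templates each have one promoter and are transcribed in different tubes. Every polymerase on a given DNA molecule already travels the same way, so there is no opposing traffic to remove.

Dividing 800 µg by 90 µg gives about nine pairs of reactions. Set up ten or eleven to cover handling losses, which means 200 to 220 µL per strand. Keep the concentrations and incubation time the same, and make sure your cleanup has enough capacity. Anneal, digest and purify as before.

Then calculate dsRNA (µg) as A260 × 46.5 × dilution factor × volume (mL), and check that the larger batch still runs as one band.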